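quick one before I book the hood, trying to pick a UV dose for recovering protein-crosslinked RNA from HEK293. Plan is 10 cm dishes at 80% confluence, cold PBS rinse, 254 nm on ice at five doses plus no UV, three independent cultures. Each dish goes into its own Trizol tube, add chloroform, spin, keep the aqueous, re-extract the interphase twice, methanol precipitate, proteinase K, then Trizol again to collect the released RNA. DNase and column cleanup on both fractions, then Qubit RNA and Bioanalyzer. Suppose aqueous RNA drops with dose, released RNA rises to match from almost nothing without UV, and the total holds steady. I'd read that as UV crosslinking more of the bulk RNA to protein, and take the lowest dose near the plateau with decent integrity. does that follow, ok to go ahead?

A fall in aqueous RNA alone would be ambiguous, since UV could damage RNA or reduce its recovery without attaching it to protein. The proposed result is more informative because the missing RNA reappears in the interphase fraction while the total holds steady. Degradation or cell loss would tend to lower that total, and neither readily explains a matching rise in released material.

Free RNA can also become trapped at the interphase. Two re-extractions should remove most of it, and the unirradiated dishes measure what remains under identical handling. Almost nothing in that control makes ordinary carryover an unlikely explanation. UV can produce RNA photoproducts too, but a return to the aqueous phase after proteinase K points to protein as the cause of retention. DNA collects at the interphase as well, although DNase and the RNA-selective Qubit dye leave little room for it to account for the signal.

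The two fractions receive different handling, so their recoveries need not be equal. Released RNA passes through extra precipitation, digestion and extraction steps. If those losses were large, however, the summed yield would fall as more RNA took that route, and the steady total argues against this. Residual peptides are also unlikely to alter dye binding much, since they occupy few sites on a long molecule.

The measurement will be dominated by ribosomal RNA, and a single crosslink may be enough to retain a whole transcript. The plateau therefore marks saturation of bulk recovery, without showing that every transcript or binding site is saturated. That fits the stated claim. Higher doses would mostly add damage, which choosing the lowest effective dose and checking the Bioanalyzer traces already limits.

The experiment can go ahead as planned. If the described pattern appears, increased crosslinking of bulk RNA to protein is very likely the explanation, and the risk of an extraction artifact is low. The lowest dose near the plateau with decent integrity is a sound choice.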